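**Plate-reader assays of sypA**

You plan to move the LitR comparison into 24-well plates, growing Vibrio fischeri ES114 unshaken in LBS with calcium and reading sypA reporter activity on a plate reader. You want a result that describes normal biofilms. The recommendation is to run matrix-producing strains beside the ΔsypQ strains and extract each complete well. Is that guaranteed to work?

With ΔsypQ strains alone, expect a near doubling on loss of LitR that largely disappears when the locus is intact. Changing the reader does not remove that dependence. Yes, running both backgrounds can reveal it. Complete extraction carries no guarantee, because its accuracy here remains untested.

1. Inoculate wild type, ΔlitR, ΔsypQ and the double mutant, so that each background has its own ratio. Add promoterless wells to define background signal.
2. Incubate without agitation, because shaking leaves no clear LitR effect even in ΔsypQ.
3. Assay a routine aliquot, to show what ordinary sampling reports.
4. Lyse everything else, including film and rim, so that attached cells count. Check by microscopy that they have broken open.
5. Assay and normalize to protein, because clumps distort optical density.
6. Repeat if aggregates remain or signals approach background, since neither permits a decision.
7. Compare the whole-well fold effects. Adopt the easier ΔsypQ pair if they match, and use the intact whole-well result if they do not.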